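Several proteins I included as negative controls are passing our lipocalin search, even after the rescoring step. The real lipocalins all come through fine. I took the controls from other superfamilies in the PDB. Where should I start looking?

Start with the identities of the controls that pass, because they may be real structural relatives. Lipocalins belong to the wider calycin group, along with fatty acid-binding proteins, avidins and triabin, and databases divide these differently. Rescoring on structured positions can retain them because they share a similar barrel.

1. Look up the offenders in CATH, SCOP or ECOD, and compare them with a known lipocalin using Foldseek or DALI. If they are calycins, treat them as a separate test group, applying that rule to all your controls.

2. If their folds are unrelated, inspect alignment coverage. Short matches to a strand or two can survive rescoring, especially with local alignment. Try requiring about 70% of the model, or realign against its full length.

3. Check what actually matched. PDB sequences can include tags, linkers and fusion partners, so trim these, mask low-complexity regions and rerun.

4. If unrelated controls pass with long, clean alignments, check that the cutoff was set for your software version, alignment mode and database size, and that the seed alignment contains only lipocalins. A structured-position E-value cutoff set on HMMER2 glocal alignments can be too loose for HMMER3, whose reported false hits tend to look more significant.

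Since your real lipocalins all pass, you may have room to tighten the threshold. Plot both score distributions, choose a cutoff and test it on fresh controls. If they overlap, add models for the competing families and assign each protein to its best match.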